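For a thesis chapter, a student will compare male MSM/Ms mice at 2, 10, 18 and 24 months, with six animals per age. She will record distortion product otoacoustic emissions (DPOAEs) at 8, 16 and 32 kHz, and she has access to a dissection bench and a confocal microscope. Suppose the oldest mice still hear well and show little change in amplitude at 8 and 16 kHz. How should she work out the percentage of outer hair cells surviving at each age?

She must count the cells at each place, because the amplitudes cannot supply that percentage.

**Question 1. Why don't the steady emissions mean that survival is close to 100%?**

A DPOAE pools activity from a length of the cochlea and does not establish how many cells remain at one location. At 8 and 16 kHz, two-year-old MSM/Ms males can give nearly youthful readings although roughly half to three quarters of the outer hair cells at the nominal places have disappeared. The remaining cells might be sufficient, or cells nearer the base might produce the signal, but the cause has not been determined.

**Question 2. How does she obtain the percentage?**

At each age she fixes the cochleae from the ears she recorded. She labels them with anti-myosin VI antibody at 5 μg/mL and phalloidin at 4 units/mL. Measuring from the apex, she locates 0.4, 1.0, 2.0 and 4.3 mm, the nominal places for 4, 8, 16 and 32 kHz. She needs the apical sites even if the base looks perfect. Along 100 μm at each site, she counts inner and outer hair cells separately.

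Percent survival is 100 × count / mean count at the same site in her 2-month-old mice. A reference borrowed from another strain would be unsuitable because starting numbers differ. Finally, she lines up survival with the amplitude change at each of her three recorded frequencies. The procedure is terminal and takes a few days.

**Question 3. What should she write if the counts are low, or if she cannot get counts?**

Low counts in well-prepared tissue are not overruled by normal emissions. She should report that outer hair cells were lost at those places while emissions persisted, without claiming that the counts show how well the survivors work. If she cannot count, she should give no survival percentage. She should report the amplitudes and say that substantial outer hair cell loss cannot be excluded.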